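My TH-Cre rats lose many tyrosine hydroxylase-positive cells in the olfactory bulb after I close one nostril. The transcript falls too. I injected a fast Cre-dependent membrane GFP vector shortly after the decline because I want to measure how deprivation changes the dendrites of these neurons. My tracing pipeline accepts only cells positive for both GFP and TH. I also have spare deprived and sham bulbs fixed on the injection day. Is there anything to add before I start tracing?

Best answer: Remove the TH filter for now. A neuron that recently lost TH may still hold enough Cre to switch on your vector. Your pipeline could thus select the least affected neurons and understate any dendritic change.

Support for this comes from limited work in newborn mouse cortex, so test it in your spare bulbs. Stain for Cre itself, paired with TH antibody in one series and a Th probe in another. Work out what share of each rat's Cre cells lacks TH. The shams provide your baseline, which matters because TH drivers can label TH-negative cells normally. If deprivation raises that share without reducing Cre cell numbers, affected neurons were within reach when you injected.

Then sample from all GFP cells and record TH status afterward. That final stain cannot reveal whether a given cell lost TH before or after injection. Include Cre-negative rats for leak, plus apoptosis staining and neuron totals for death.

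If Cre disappeared together with TH, deliver the virus earlier next time or use a permanent lineage label.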